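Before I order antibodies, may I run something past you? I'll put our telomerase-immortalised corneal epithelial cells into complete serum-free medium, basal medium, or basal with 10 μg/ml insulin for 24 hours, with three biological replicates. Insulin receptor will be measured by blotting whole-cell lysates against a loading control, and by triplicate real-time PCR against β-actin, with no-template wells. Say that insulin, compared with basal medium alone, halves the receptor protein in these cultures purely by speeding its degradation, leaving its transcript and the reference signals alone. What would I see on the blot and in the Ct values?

The two assays measure different stages of the receptor's life. The blot reports the protein remaining after synthesis and degradation, while PCR reports its transcript. Faster degradation lowers the first without requiring any change in the second. Because the lysates are from whole cells, receptor that has merely been internalised is still counted, provided extraction is complete.

One possible concern is that immortalised cells regulate the receptor differently from normal corneal epithelium. That could limit how far the finding generalises, but the halving is stipulated for these very cultures, and all arms use the same line, so it cannot alter the predicted readout.

Antibody specificity bears more directly on the order. Corneal epithelial cells also express IGF-1R, whose beta subunit is related and runs at nearly the same size. If an unchanged cross-reacting protein supplied half the basal signal, a true 50% fall would appear as 25%. An antibody validated as specific for total insulin receptor beta makes this unlikely. A phosphospecific antibody would be unsuitable, since it reports activation and often recognises both receptors.

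The blot should therefore show the mature beta band, near 95 kDa, at about half the basal intensity after insulin, with an unchanged loading control, provided detection is in the linear range. Any precursor band near 200 kDa need not fall. Receptor and β-actin Ct values should each be the same in both conditions for equal input, within a few tenths of a cycle, giving a ΔΔCt near zero and relative expression near 1. There will be no one-cycle delay, which would indicate halved transcript, and no-template wells should remain negative. The premise does not fix the result in complete medium. This pattern would fit faster degradation, although reduced translation could look the same, and a cycloheximide chase would distinguish them.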